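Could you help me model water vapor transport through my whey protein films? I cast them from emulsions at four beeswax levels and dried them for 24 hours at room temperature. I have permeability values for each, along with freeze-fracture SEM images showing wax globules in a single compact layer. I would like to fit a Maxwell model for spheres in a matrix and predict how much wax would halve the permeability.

SEM of a coated fracture mainly records relief, so wax-rich and protein-rich zones can look like one layer. Your globules could coexist with wax at both faces, which would violate the model's assumption of evenly distributed spheres.

Before fitting, recast with Sudan III in the beeswax, keeping the drying unchanged. Look for colored bands in cross-sections under a light microscope, using a wax-free film for comparison. Examine the top and underside separately by SEM too. Use Maxwell alone if the color is even and both surfaces agree. If bands appear, model layers in series.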